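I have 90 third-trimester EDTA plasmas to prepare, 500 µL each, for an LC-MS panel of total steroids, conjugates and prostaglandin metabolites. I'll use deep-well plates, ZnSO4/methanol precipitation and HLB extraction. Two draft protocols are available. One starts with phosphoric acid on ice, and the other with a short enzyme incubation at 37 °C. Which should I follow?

Either way, I keep a liquid and abandon a solid. A separation like that can select among the very things I want to measure. Microscopists meet this with zinc-induced bundles of the protein vimentin, which look scarce on electron microscope grids, probably because they attach poorly or wash away.

My analytes could disappear by attaching too well, riding into the pellet on their carrier proteins. I'd lose signal and might call minor steroids absent. Acid sounds like a sensible way to release them, but I can't settle this by reasoning. The evidence, though from one laboratory, is that phosphoric acid can lower recovery while proteinase K raises it, probably by freeing trapped analytes.

So I'll take the enzyme route. After the internal standards, I'll add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake for 15 minutes at 37 °C. Then I'll precipitate, spin, and dilute the supernatant to 25% methanol for HLB.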